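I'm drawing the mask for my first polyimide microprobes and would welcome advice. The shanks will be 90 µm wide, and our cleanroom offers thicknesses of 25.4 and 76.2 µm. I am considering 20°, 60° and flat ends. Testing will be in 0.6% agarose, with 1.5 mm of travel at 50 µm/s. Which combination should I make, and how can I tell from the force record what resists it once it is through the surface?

Make the 20° tip at 25.4 µm. This is your most important choice, because it gives a straight crack and a force that barely changes after puncture. At that thickness, 15–45° is suitable, and at 20° you could use 12.7–50.8 µm, although buckling gets easier as you go thinner. Leave out 60° at 25.4 µm and 20° at 76.2 µm, as each produces sometimes a straight crack and sometimes a cone.

Flat ends produce cones. Expect about an order of magnitude more force, with the tip ending up well shy of the commanded depth. It is tempting to call that ramp friction from ever more buried shank, but the larger force comes with the shorter buried length. The leading idea is that the probe compresses gel in front of it, though pressure-dependent rubbing or sticking could account for a large share.

Different groups get different results, so verify the behavior on your bench:

1. Collect several complete entry and exit traces at your planned settings, using untouched gel each time.
2. Film another set with DiI, made up at 2 mg/mL in ethanol. It marks the crack within seconds.
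3. Overlay the dyed and plain traces, and discard the films if the forces disagree.
4. Keep the design if the cracks are straight. Narrow the angle or reduce the thickness if they are conical.
5. If pulling out takes appreciable force, or the entry force ramps up with no cone, try a lubricant. Film those runs too, in case it changes the crack.

As for what resists the probe, the films establish crack shape without showing where the load is borne. Lasting tension on exit does show friction or adhesion, since compressed gel would expel the probe. Slight tension leaves open whether friction acted on the way in.

Deeper insertions or brain would need their own tests. For this mask, draw the 20° tip and request the 25.4 µm film.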